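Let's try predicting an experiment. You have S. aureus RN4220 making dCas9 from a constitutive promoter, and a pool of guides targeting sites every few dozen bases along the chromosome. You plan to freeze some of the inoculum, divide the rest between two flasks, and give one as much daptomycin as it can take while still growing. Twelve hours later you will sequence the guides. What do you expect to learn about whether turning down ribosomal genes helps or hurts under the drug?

A guide can report on a drug only if enough cells carrying it remain to be counted. Coding-strand guides repress strongly, and cells need ribosomes, so by about nine hours many of those guides are too depleted to score in either flask. Divide almost nothing by almost nothing and you learn nothing about daptomycin.

Now think about the template-strand guides. They repress mildly, so they behave like partial loss-of-function alleles and stay in the pool. For many ribosomal genes, they raise relative fitness at high sublethal doses of several bactericidal antibiotics. That is where I would expect your signal, and I would expect it to be positive, though direction always depends on the gene and drug.

Here is how you find it. First, split the counts by strand, and lay the inoculum beside both endpoints. Second, use coding-strand guides wherever their counts hold up, as they do for many cell wall and division genes. Third, and this matters most, find the essential genes whose coding-strand guides are below 10 reads in both flasks. Score their template-strand guides separately, and label them that way. For each guide, take log2 of its treated share over its untreated share, then summarize by gene. Fourth, judge those scores against intergenic guides. If you used template-strand guides as controls, you would be putting your hits into your null.

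What do the answers mean? A flat score leaves the question open, because the knockdown may be too weak. A positive score may be protection, possibly through slower metabolism or persisters. Real protection does occur: mild knockdown of rplB improves survival at a daptomycin dose that kills most wild-type cells. But slow growers can also look enriched when the treated pool doubles fewer times, although the ribosomal shift appears even when the pools reach similar densities.

So your fifth step is at the bench. Take one or two strains carrying enriched guides, add a non-targeting control, and count colonies with and without daptomycin.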